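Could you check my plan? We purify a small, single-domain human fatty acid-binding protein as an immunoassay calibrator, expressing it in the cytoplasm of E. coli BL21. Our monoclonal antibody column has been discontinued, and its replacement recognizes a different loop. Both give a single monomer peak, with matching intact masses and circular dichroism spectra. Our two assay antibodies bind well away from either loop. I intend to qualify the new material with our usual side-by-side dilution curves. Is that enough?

Yes, go ahead. Changing the column antibody needs wider testing when an antigen is heavily glycosylated, because each antibody can collect a different subset of glycoforms, shifting binding even at distant epitopes. Your protein comes from E. coli cytoplasm and carries no glycans, so there are no glycoforms to sort.

Measure both concentrations by the same method, run replicate dilution series of the old and new calibrators on one plate, and check parallelism and relative potency. Accept the new lot if it meets your normal limits.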